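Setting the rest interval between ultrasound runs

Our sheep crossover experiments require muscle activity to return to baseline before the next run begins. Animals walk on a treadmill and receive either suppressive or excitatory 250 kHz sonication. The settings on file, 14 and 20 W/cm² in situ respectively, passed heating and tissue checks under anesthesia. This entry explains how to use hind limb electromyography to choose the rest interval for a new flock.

Establish each animal's working intensity before timing recovery. The settings on file may make most awake sheep shake their heads or start suddenly, so you could end up timing how long they take to calm down.

1. Estimate brain pulse-average intensity as 0.26 times the free-water value, because the skull removes roughly three quarters. Multiply by duty cycle to obtain the temporal average. Neither number describes scalp exposure or guarantees a calm animal.
2. Give each awake sheep about ten seconds of suppressive pulsing and, separately, five excitatory bursts. Acceptance of one scheme does not establish acceptance of the other. Include well-trained animals, since they react too.
3. Reduce and retest after every reaction until the sheep remains undisturbed. This step matters most, because disturbance can swamp the effect being timed. Expect around 5 W/cm², roughly a third of the suppressive setting or a quarter of the excitatory one, and occasionally far less.
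4. Enter the final values on the animal's card and match them in off-target runs, so that dose cannot explain a difference between sites. Randomize on-target, off-target and no-ultrasound sessions to limit order effects. Film them to exclude unrelated movement.
5. Confirm that there is an effect to time. Record bilaterally and convert rectified amplitude to percentage change from baseline in 30-second windows. Suppression should appear as a contralateral dip of a few percent that controls do not show. Treat an obvious jerk during excitation as probable disturbance, because tolerated excitation is not expected to move a limb visibly.
6. Set the interval comfortably beyond the slowest return to baseline, to prevent carryover. After a one-minute suppressive run, anticipate recovery within about two minutes. Measure excitatory recovery separately.

Support for these numbers is limited, so verify them in every flock and after changing restraint, frequency or beam path.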